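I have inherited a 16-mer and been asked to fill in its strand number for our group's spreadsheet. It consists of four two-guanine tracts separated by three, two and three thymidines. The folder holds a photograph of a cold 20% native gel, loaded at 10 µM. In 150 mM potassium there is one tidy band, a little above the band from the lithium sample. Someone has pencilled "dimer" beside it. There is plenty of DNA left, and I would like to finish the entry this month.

I should enter "unassigned" until I have evidence beyond this gel. A single strand folded into a chair with three anticlockwise lateral loops can trail unfolded DNA, just as a dimer can. My loop lengths favour that chair, although the pattern rests on few assignments.

After two weeks of cold equilibration, I will take an imino proton NMR spectrum. Eight peaks would settle nothing, since a symmetric dimer also gives eight. Their positions matter more. Several above 12.0 ppm indicate a two-tetrad monomer, whereas multimers lie mostly below 11.7 ppm. Then I will move the sample into D2O, where this monomer should lose every imino signal immediately and a multimer should keep some overnight.

I must remember that dimers at 400 µM in the tube could be negligible at 10 µM. I will dilute DNA and potassium tenfold, separately, and watch for monomer peaks gaining relative intensity.

Finally, I will heat and cool a 10 µM sample at 0.2°C per minute, following 295 nm. Hysteresis would point to multimers, while matching curves would only support a monomer.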